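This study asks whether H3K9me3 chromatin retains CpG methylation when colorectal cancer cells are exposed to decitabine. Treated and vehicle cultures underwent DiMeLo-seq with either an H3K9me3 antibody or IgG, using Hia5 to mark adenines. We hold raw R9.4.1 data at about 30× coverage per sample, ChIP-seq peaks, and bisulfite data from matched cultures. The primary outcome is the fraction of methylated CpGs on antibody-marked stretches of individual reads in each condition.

Each modification will be called separately, and the choice of CpG caller matters most. Megalodon's all-context model offers both marks in one pass, but neighbouring 6mA alters the current, and on heavily labelled DNA its CpG calls can be little better than guesses. Our outcome is measured entirely on labelled stretches. Hidden Markov model callers remain accurate there whether or not they represent 6mA.

1. Reads will be basecalled with Guppy's standard high-accuracy model and aligned with minimap2.
2. We will run `nanopolish index` followed by `nanopolish call-methylation` to obtain the log-likelihood ratio, LLR = ln[P(signal | methylated) / P(signal | unmethylated)].
3. An LLR of 1.5 or more will count as methylated, and −1.5 or less as unmethylated. Intermediate values will enter neither numerator nor denominator. Closely spaced CpGs will share a call.
4. We will detect 6mA with nanoHiMe in windows of about 50 bp, as accuracy declines in shorter ones. This will not identify individual adenines.
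5. Starting from a stringent LLR of 32, we will vary the 6mA cutoff and calculate the fraction of positive windows within peaks for antibody and IgG. The final cutoff will balance their ratio against sensitivity.
6. CpG and 6mA calls will be merged on read identifier and position, and the outcome calculated within positive windows.
7. CpG fractions will be compared with bisulfite values inside and outside labelled domains separately, using correlation and mean signed difference. An overall correlation of roughly 0.9 is reasonable at this depth, but could conceal local errors. We will assume no direction of bias in advance.

Support for this choice of caller is limited, comes from nanoHiMe's developers, and concerns one Megalodon model on R9.4.1. Before substituting other software, we will test its CpG accuracy with and without 6mA, using amplified DNA given no enzyme, M.SssI, Hia5 or both.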